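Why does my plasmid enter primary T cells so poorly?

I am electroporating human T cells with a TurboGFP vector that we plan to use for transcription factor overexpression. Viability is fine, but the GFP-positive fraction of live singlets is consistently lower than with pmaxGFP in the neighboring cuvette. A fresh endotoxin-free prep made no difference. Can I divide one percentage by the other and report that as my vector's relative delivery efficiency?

That ratio would blame delivery for a gap that the fluorescent protein could be causing. TurboGFP is a nonaggregating relative of the GFP in pmaxGFP, and making that substitution alone tends to reduce both signal per cell and the fraction scored positive. Weakly fluorescent cells have plasmid in them, but they land among your negatives.

You need the same reporter on both sides before comparing vectors. Here is how to do it.

1. Replace the GFP in pmaxGFP with your exact TurboGFP insert, including the context around its start codon. This is the essential control.
2. Give the reporter the same position in both constructs. Being first in a bicistronic transcript costs around a third of expression, and following an IRES lowers it about threefold further.
3. Electroporate your T cells with equimolar amounts of your vector (A), the swapped control (B) and unmodified pmaxGFP (C). Set gates using cells given a nonfluorescent plasmid. Run the whole set on several days, since reagents and culture conditions can cause twofold shifts.
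4. For each day, calculate A/B and B/C from percent positive and again from intensity. The first isolates the vector and the second isolates the reporter. Your proposed number mixes them, because A/C = (A/B) × (B/C).
5. If A and B agree but sit below C, assign the shortfall to the reporter insert. If A is below B, there is a vector difference, and the promoter and intron are the first things to test.
6. See whether the green population blends into the negative peak. If it does, small brightness changes will move your percentage. To report delivery, assay it independently, for instance by qPCR for plasmid in isolated nuclei.

Don't borrow a correction factor. Support for the reporter effect is limited and lacks direct uptake measurements, so your own B/C is the best guide to its size in T cells.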